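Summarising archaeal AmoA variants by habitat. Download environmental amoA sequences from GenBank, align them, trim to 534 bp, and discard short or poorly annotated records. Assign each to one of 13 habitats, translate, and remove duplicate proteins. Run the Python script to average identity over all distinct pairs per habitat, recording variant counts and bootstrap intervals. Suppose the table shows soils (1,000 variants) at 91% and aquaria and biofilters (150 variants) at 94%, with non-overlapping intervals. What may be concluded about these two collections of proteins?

The soil collection holds nearly seven times as many variants as the aquarium and biofilter collection, which raises the question of whether it looks more diverse merely because it is larger. That would matter for a count of variants or for the most divergent pair, both of which grow with sampling. Mean pairwise identity has no such built-in dependence, since a random draw of 150 from the 1,000 soil variants would still average about 91%. The smaller collection mainly has a less precise mean, and the intervals do not overlap. Both sets also cover the same region and have had duplicates removed in the same way, so repeatedly deposited proteins count only once.

The distinct soil AmoA variants in this dataset are therefore more divergent from one another, on average, than those from aquaria and biofilters. Across the roughly 178 residues encoded, two soil variants differ at about 16 positions (9%), compared with about 11 positions (6%) for two aquarium and biofilter variants, making the soil collection about one and a half times as divergent.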